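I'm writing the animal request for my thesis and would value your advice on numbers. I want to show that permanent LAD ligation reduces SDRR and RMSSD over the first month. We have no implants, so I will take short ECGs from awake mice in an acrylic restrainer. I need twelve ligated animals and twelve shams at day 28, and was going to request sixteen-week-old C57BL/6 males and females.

Request B6129SF1/J hybrids instead. Restrained C57BL/6 mice show so little beat-to-beat variation that you risk a false negative, whereas hybrids have triple or quadruple the baseline and may shed 60–80% after ligation.

Published findings conflict, so begin with ten-minute recordings of hybrids and a few C57BL/6 in your restrainer. Proceed if the hybrids are severalfold more variable, and use their spread to check that twelve would detect a smaller drop.

Expect to lose about half after infarction. For six survivors of each sex, request fifteen males and twelve females, plus your shams.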